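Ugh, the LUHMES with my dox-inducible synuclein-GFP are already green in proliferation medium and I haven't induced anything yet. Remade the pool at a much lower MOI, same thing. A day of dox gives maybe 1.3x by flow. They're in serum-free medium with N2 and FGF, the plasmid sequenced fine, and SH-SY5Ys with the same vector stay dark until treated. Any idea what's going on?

It's almost certainly the LUHMES themselves. They were immortalized with Tet-Off v-myc, so they already make tTA, which binds your TRE promoter when dox is absent. Adding dox turns tTA off and your rtTA on, so expression barely moves. SH-SY5Ys have no tTA, and lowering the MOI can't fix it.

For confirmation, give parental LUHMES a TRE reporter without rtTA. It should be bright untreated and dim after a few days in 1 µg/mL dox.

Your best way forward depends on the timing you need:

1. For true induction, I'd move synuclein-GFP to a cumate switch. Standard differentiation medium contains tetracycline or dox, so Tet-On would fire there anyway. Start around 30 µg/mL cumate, titrate, and check leak and neurite health.
2. If you only need expression in neurons, transduce with a constitutive lentivirus after replating on day 2, or use a synapsin promoter to favor expression as they mature.
3. If you need this exact vector, use differentiated SH-SY5Ys or iPSC-derived neurons made without dox-driven NGN2.

Don't try to manage it by keeping the proliferating cells on dox, because that shuts down v-myc and stops growth. Rebuild from early-passage parental cells with a matched GFP-only control, since your current pools have been overexpressing synuclein throughout and may have been selected for tolerating it.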